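A repressible promoter is meant to reveal what a fungal gene does by letting you turn it down. But I read that the engineered strain can be defective before any repressor is added, even while growing normally. Comparing on with off then captures only part of the gene's role.

Likewise, fluorescent dextran is supposed to be a passive reference for proteins gathering at the division spindle in worm embryos. It gathers there too, for reasons unknown, and dividing by it can erase real enrichment. The biology is unrelated, but both denominators already contain some of the effect being sought.

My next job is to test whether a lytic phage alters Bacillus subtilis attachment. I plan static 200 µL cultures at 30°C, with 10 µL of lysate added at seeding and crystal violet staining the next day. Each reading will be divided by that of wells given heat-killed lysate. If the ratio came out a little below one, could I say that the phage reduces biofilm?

My denominator is also a manipulated sample that I'm calling normal, and a ratio falls just as readily when its bottom rises as when its top drops. Heated lysate could be my dextran, and as with the fungus, I'd have no unaltered group to tell me. I could claim a reduction when live phage did nothing, or even mildly stimulated attachment.

In Shewanella, heated phage stock can increase biofilm. Nobody knows why, and other labs' results are mixed, so for Bacillus it's only a suspicion. To settle it, I'll add wells with 10 µL of plain medium and divide both blank-corrected lysate readings by theirs. I'll report heated lysate as its own treatment, and claim a reduction only if live lysate falls below medium.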